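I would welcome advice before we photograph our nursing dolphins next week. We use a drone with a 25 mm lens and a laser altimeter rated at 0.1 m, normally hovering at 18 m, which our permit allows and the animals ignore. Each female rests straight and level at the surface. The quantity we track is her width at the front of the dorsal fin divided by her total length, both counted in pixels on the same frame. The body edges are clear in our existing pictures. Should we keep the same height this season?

Yes, stay at 18 m. Low flights become a problem when an altimeter reading converts pixels into metres. Over water, that reading can be off by a few tenths of a metre, which would put about 2% of scatter into lengths taken from your height.

Your index, however, divides two pixel counts from one frame. Both have the same scale factor, so height and its error cancel. Climbing would only leave fewer pixels across the body, and width is already the harder dimension to mark precisely.

Carry on with the normal routine. Calibrate the lens, point the camera straight down and keep the female near the centre of the picture. Choose frames in which she is neither rolled nor arched, and in which glare, ripples and her calf leave both flanks visible. Mark rostrum to fluke notch, then mark the width perpendicular to that line at your usual landmark.

Calculate the ratio within each frame before averaging across frames. Use several separate hovers per female, so that you can judge any seasonal change against your own repeatability.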